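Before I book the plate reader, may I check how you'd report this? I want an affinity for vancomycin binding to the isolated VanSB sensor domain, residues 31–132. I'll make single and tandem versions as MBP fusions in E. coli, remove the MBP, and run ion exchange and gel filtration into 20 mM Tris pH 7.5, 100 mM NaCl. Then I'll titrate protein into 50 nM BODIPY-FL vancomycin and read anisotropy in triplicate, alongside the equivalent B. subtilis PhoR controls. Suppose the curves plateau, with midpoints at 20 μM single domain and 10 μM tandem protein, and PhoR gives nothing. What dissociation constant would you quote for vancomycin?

Anisotropy titrations work best with a small, monomeric tracer that binds a larger soluble partner, stays well below the dissociation constant and carries a passive label. Your system fits the size and concentration requirements: a roughly 2 kDa probe should tumble noticeably more slowly on an 11–12 kDa domain, and 50 nM is far too little for either protein depletion or vancomycin dimerisation to matter.

The label deserves a thought, because BODIPY-FL is somewhat hydrophobic and could contact the protein. To account for these curves alone, however, it would need a saturable site on VanSB that is missing from the comparable PhoR domain. General stickiness would more likely give a drifting signal with both proteins. A modest effect on affinity remains possible, but dye-driven binding is unlikely.

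The tandem's lower midpoint could also be mistaken for tighter binding. Each molecule carries two domains, so 10 μM tandem is 20 μM in sites, exactly matching the single domain. That is what two equivalent, independent sites predict, and there is no need to invoke avidity or cooperativity.

I would quote a dissociation constant of about 20 μM per sensor domain, stating that it was measured with BODIPY-FL vancomycin and the isolated domain in your Tris/NaCl buffer. Report the tandem as agreeing once expressed per site. While you have the reader, displacement with unlabelled vancomycin would give the value for the unmodified drug, provided you fit a competition model rather than quoting the IC50. I would expect a similar figure.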